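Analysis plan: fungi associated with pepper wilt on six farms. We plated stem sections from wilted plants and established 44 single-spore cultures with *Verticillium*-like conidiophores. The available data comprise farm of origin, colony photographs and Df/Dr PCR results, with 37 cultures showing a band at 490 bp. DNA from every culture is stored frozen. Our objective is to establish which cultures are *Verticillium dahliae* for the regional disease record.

Every culture to be named, including all clear PCR positives, will be sequenced with ITS1/ITS4 and identified by its position among authenticated references. Host, appearance and band together are insufficient, because *Gibellulopsis nigrescens* also occurs on pepper, looks similar and can yield the 490 bp product. *V. isaacii* and *V. longisporum* A1/D1 can amplify too.

Poor reads will be repeated and mixed cultures repurified. We will align the sequences with references for all ten *Verticillium* species and *G. nigrescens*, trim them to equal length and construct a bootstrapped tree rooted on *Gibellulopsis*. Top database hits will not determine names. Uncertain placements will be resolved with actin or elongation factor 1-alpha.

A record of *V. dahliae* will require both grouping with that species and absence of the 310 bp A1f/A1r product, with a working positive control. The second criterion excludes *V. longisporum* A1/D3, which ITS cannot separate.

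Clean sequences will override Df/Dr results. Unsequenced positives will be tabulated separately as "presumptive *V. dahliae*; *G. nigrescens* not excluded".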